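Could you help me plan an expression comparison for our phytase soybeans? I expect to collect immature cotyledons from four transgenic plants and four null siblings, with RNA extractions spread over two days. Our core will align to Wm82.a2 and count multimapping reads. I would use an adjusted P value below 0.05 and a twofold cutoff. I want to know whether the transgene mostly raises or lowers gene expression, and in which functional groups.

A quick tally could exaggerate how many genes your transgene lowers. Wm82.a2 lists pieces of ribosomal DNA as genes, and these pass cutoffs like yours almost entirely on one side. They can contribute a quarter to a third of the lowered models, which skews the functional shares as well.

Run your hit sequences against nuclear, chloroplast and mitochondrial rRNA first, reviewing any close calls. Make a table of raised and lowered counts with columns for all hits, rDNA hits and the remainder. Ribosomal protein genes belong in the remainder under their own heading, since they produce mRNA.

If anything matches, work out each library's rRNA reads over total reads, with one count per read, and graph that by genotype and extraction day. A day effect within a genotype suggests handling. A genotype effect calls for assaying fresh RNA, extracted in parallel without poly(A) selection or rRNA depletion, before you name a cause. Where fractions vary, try renormalizing and retesting without the rDNA models first.

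Publish the whole table, and answer both of your questions from the remainder column.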